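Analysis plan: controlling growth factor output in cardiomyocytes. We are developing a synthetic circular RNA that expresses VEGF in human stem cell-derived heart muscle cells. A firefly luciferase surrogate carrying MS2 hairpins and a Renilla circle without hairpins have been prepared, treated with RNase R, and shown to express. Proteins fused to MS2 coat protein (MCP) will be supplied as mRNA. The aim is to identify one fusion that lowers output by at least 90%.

Candidates. The primary effectors will be CNOT7 and DCP1A, each of which can reach this target on synthetic circles. We will not exclude proteins because their usual substrate is a cap or tail. Repression does not track catalysis: CNOT7 D40A retains activity, and DCP2 is not a dependable repressor despite being the decapping enzyme. YTHDF2, the conventional choice for circles, will be a comparator only. We anticipate about 40% repression from it, with uncertainty because that expectation derives from backspliced circles.

Endpoint. Capped, tailed effector mRNA, target and reference will be delivered at 6:1:1. At 48 hours, remaining output will be calculated as (firefly/Renilla with effector) ÷ (firefly/Renilla with Flag-MCP). A fusion passes at 0.1 or less, provided that raw Renilla is stable and repression requires the hairpins. D40A will serve only to test dependence on catalysis, never as a negative control.

Interpretation. We will claim degradation only if junction-spanning RT-qPCR shows loss of the circle. Because prior support is thin and may not extend to cardiomyocytes, any passing fusion will be retested against secreted VEGF.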